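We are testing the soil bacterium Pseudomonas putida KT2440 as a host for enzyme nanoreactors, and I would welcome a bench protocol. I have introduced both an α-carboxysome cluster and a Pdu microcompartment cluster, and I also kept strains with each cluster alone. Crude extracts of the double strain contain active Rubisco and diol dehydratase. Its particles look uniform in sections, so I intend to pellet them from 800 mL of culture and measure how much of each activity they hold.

Plan on two different purifications, each starting from 400 mL of unbroken cells. Particles that look alike need not purify together, and a single pellet could make a packaged enzyme seem absent. Nobody has identified the step responsible, so avoid improvising a combined protocol.

Recover the Pdu compartments this way.
1. Rinse the cells twice with 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
2. Combine 10 mL of that buffer with 15 mL B-PER II, adding 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Rock the cells in it for 50 minutes at room temperature.
3. Remove debris (12,000 × g, 10 minutes), then sediment particles (20,000 × g, 20 minutes).
4. Rinse with buffer-detergent mixture and take up in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clarify three times (12,000 × g, one minute).

Recover the carboxysomes this way.
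1. Rinse the remaining cells with TEMB, which is 10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃.
2. Sonicate in TEMB containing 10% CelLytic B and protease inhibitors, using twelve cycles of 30 seconds on and 30 off.
3. Remove debris as above, then sediment at 47,000 × g, starting with 30 minutes.
4. Take up in TEMB and centrifuge through 10–50% sucrose (105,000 × g, 30 minutes). Immunoblot the fractions, expecting particles around 40%.

Run both enzyme assays on each product, along with blots for both shell families and electron microscopy. Shells may be mixed even where cargoes are separate. If an activity disappears, test the extract and every fraction you set aside.

What holds in Salmonella may differ in P. putida, so send your single-cluster strains down both routes to measure selectivity and carry-over. Finally, image the two cargoes in different colours in intact cells, because purification cannot rule out particles that carry both.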